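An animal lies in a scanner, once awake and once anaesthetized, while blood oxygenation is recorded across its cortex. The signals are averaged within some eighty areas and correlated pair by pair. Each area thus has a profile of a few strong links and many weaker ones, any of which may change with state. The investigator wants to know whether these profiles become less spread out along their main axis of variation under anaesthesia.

Conventional embedding keeps 10% of each profile, leaving about eight links and discarding changes among the rest. Normalized angle, 1 − arccos(c)/π, then squeezes cosine similarities between 0 and 0.5 into 0.5 to 0.67. Both operations could hide contraction, although this explanation remains untested.

It follows that each should be relaxed in turn. Designate cosine at 10% density as primary beforehand, and also compute normalized angle at 10%, 50% and 90%. Alpha matters little, so keep 0.5. Using connected graphs, compare gradient ranges within settings, report them all, and check that their directions match.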